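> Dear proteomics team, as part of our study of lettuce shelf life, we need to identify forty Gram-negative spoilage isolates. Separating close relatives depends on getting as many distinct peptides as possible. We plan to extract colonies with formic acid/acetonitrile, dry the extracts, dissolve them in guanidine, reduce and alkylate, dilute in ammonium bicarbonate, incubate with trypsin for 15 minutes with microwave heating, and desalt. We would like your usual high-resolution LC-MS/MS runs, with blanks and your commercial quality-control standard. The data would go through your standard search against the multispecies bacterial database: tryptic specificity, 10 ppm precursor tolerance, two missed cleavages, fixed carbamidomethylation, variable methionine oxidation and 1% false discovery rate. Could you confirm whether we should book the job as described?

Distinguishing close relatives requires that the peptides produced by this preparation fall within what the search can recognize, so the unusual steps need comparing with the standard settings.

Concentrated formic acid can formylate proteins, creating masses that the search omits. This is mainly a problem with long or warm exposure, and a routine brief extraction followed by drying should leave most copies unmodified. The extraction also favours small, abundant proteins, including conserved ribosomal ones, but LC-MS/MS should reach well beyond the most abundant few. Neither point justifies replacing it. Guanidine avoids the carbamylation associated with heated urea, and the alkylation step fits the fixed modification, assuming the usual iodoacetamide or chloroacetamide.

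The digestion is harder to clear. Microwave heating can speed trypsin, but does not ensure completion in 15 minutes, and residual guanidine is known to inhibit the enzyme even after dilution. Acid extracts of bacteria are also known to be rich in basic proteins, with closely spaced lysines and arginines. A partial digest of these can contain peptides of perfectly measurable length with three, four or more uncut sites.

Such products could be useful, since they preserve stretches that complete digestion would reduce to uninformative scraps. However, a search allowing only two missed cleavages cannot identify them, however good their spectra. The loss would also pass unnoticed. Blanks test contamination, a commercial standard that bypasses this digestion tests the instrument, and the false discovery rate says nothing about absent candidates. Genus assignments could look convincing while peptides separating species went unassigned.

Some loss seems likely, although its size is uncertain. Overnight digestion would reduce the mismatch, but widening the search retains the rapid protocol and needs no extra instrument time. Because a larger search space can itself cost identifications, the benefit should be judged by distinct peptide counts at the same 1% false discovery rate.

Book the preparation and runs, but request up to five missed cleavages, comparing against two on the first few files before fixing the setting for all forty isolates.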